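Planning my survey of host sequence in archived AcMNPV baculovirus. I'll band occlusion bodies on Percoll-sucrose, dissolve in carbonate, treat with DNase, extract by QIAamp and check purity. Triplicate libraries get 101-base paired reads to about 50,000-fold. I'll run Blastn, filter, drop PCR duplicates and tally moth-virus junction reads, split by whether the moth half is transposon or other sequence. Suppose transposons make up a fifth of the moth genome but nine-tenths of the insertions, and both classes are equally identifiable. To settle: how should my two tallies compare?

Let's put two sources of junctions on the board. Real insertions give us nine transposon junctions for every other one. Random joins between leftover moth DNA and viral DNA would instead sample the moth genome, giving one to four.

If our tally came out wrong despite a clean purity check and agreeing triplicates, we would trace it back to library preparation. Host DNA below the detection limit could form chimeras in all three libraries, and these would survive duplicate removal because each is unique. How many would matter? Adding 10 artefacts to 100 real junctions gives 92 to 18, or about five to one. Erasing the transposon excess takes about 130.

Now we size the supply. Banding removes most cell debris, and DNase digests exposed DNA after carbonate releases the virions, whose genomes stay protected. A surviving host fragment must then undergo a rare joining event. Our coverage of a 134 kb genome means about 66 million reads. With rough guesses of one host fragment in 10,000 and one detectable chimera per 1,000 reads, we get on the order of ten false junctions. An insertion in just one percent of viral genomes would give several hundred real ones. Chimeras would therefore dominate only if digestion were poor or insertions exceptionally rare. We can check this in the same reads, since real transposition joins at element ends, while chimeras break anywhere.

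Could duplicate removal erase real insertions at hotspots? If we use both mates' coordinates, independent fragments will seldom match, so that loss should be small.

We should expect transposon junctions to outnumber the others by about nine to one. With equal identifiability, the tallies follow the share of insertions, and the one-fifth genome share needs no correction.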